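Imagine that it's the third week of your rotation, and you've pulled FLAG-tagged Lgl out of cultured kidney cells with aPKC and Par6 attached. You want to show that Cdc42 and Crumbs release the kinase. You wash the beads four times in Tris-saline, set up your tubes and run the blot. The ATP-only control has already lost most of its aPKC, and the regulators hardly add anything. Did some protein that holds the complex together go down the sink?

What went down the sink may just be ADP. A kinase holds ADP after transferring phosphate, and regulators may control its slow departure. Wash it out, and ATP walks straight in, so your regulators look useless.

Before hunting for proteins, preload the beads with 10 µM ADP and 10 mM magnesium chloride. Don't wash again. Add 100 µM ATP with or without Cdc42 and Crumbs, running unloaded beads alongside. After loading, expect little release until the regulators join ATP. The exchange explanation remains an inference, which you can test by measuring ADP dissociation.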